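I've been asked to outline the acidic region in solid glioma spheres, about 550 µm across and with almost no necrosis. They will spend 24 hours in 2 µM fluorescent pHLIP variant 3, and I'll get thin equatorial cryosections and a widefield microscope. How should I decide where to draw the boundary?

Light loss at depth won't trouble me, since I'm imaging thin sections.

What gives me pause is that the image records a whole day of binding. A label that is held once it arrives keeps accumulating, so a poorly supplied region can overtake a well supplied one. My poorly supplied region is the centre, where acidity could hold the peptide in membranes. If I assumed it was starved of probe and scaled up the deep signal, I'd exaggerate it. A simple threshold could also count the surface as acidic.

Large colorectal spheroids labelled this way have a moderate nonspecific rim, a dip around 50-100 µm and a far brighter core, probably through retention. For glioma, that is only my suspicion. I'll request parallel spheres treated identically with K-pHLIP, which can't insert in response to acid, and plot both background-subtracted profiles in 20 µm bins, without a penetration correction. I'll draw the boundary where pHLIP climbs beyond the dip and the control doesn't.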